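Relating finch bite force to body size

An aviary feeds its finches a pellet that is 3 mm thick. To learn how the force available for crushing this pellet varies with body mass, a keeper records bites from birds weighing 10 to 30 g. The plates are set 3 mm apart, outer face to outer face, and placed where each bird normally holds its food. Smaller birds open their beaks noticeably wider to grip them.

Most people would regress log measured force on log mass, and here that is correct. Opening angle complicates matters when the target is peak force: the best angle can shift with size, so it must be estimated by size class before readings are corrected. This keeper wants the force available on a 3 mm pellet, and the plates reproduce that thickness. Any disadvantage from a bird's gape is part of the answer. Fit the ordinary regression, and report its slope and confidence interval as the scaling of force at 3 mm.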